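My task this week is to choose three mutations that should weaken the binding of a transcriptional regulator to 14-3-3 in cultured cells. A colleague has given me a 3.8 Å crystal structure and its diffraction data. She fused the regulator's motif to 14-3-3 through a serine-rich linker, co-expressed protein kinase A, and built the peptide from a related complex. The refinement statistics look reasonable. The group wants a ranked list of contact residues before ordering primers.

Every contact I rank depends on a register that was copied. The kinase can apparently phosphorylate a linker serine preceding the motif's arginines, which may then bind backwards. If so, I would be mutating imaginary contacts. Evidence for this is limited, but I can check.

I will list the tail's serines and threonines, flag arginines two or three positions to either side, and recalculate maps without peptide. From each nearby conserved C-terminal tryptophan, symmetry mates included, I will measure the alpha carbon distance to the bound residue. A site n positions later reaches about 3.5 × n Å at most, so long distances exclude early sites, while short ones settle nothing alone.

Above all, I will trace the tether and count its residues. A continuous path too short for the intended site implicates the linker. For each groove, I will refine feasible candidates identically in both directions and compare omit density and geometry.

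Primers can wait for that. If the assignment stays ambiguous, I will request a structure with a linker free of serine and threonine before ranking contacts.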